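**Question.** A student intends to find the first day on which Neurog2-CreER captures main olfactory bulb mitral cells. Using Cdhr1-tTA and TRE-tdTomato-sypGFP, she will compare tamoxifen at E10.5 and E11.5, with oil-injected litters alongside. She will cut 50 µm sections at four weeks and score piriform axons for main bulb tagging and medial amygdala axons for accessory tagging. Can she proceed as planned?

**Model answer.** Recombination without tamoxifen is the obvious concern, but the oil controls would reveal it. Less obvious is that she studies one event and scores a product several steps downstream. Anything that undergoes the event without completing those steps drops out of the tally. Metabolic tracing has this weakness: with its usual route blocked, a labelled vitamin can raise the coenzyme NAD+ without labelling it, probably because the marked ring is exchanged en route.

Her equivalent of unlabelled product is a recombined neuron with an invisible axon. Such neurons would make her date the onset of mitral tagging too late, while bright accessory axons reassured her that everything worked.

The plan needs changing, because this particular reporter is known to display mitral axons very poorly. Silencing in that cell type is one untested explanation. She should add an E12.5 group, in which tagged mitral cells are plentiful, and disregard earlier negatives if piriform cortex is still dark. She should also run both early inductions with ROSA26-TRE-mGFP, using identical drivers and dose, and add earlier inductions to bracket the onset, since E10.5 should already show main bulb projections.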